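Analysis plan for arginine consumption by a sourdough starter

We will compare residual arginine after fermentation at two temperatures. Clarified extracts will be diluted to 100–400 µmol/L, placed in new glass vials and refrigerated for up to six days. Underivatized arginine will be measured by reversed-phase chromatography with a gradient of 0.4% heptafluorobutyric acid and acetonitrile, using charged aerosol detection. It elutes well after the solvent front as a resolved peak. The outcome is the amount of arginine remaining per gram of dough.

Calibrate with arginine standards spanning the sample range, and quantify the resolved peak directly against that curve. We will use a fit appropriate to the detector response, include routine blanks and check standards, and assess recovery with spiked extracts. Each result will be multiplied by its dilution factor and extract volume, then divided by the dough mass. Temperatures will be compared using independent fermentations as replicates.

Storage in new glass would need more attention if we were measuring a few micromoles per liter by anion-exchange chromatography with pulsed amperometric detection. In that separation, arginine is barely retained and overlaps a peak from unwashed glass that grows over time. Stored water blanks and polypropylene vials are then needed to detect and avoid inflated readings.

Our separation retains arginine well beyond the early peaks, so that bias is negligible. The planned concentrations also lie comfortably above the quantification limit of about 10 µmol/L. We will therefore keep the glass vials and the existing schedule, and apply no container correction.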